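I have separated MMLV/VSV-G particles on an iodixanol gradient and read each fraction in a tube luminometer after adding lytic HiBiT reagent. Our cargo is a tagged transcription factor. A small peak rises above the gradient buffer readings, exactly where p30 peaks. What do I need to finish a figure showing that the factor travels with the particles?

You need matching gradients from about three independent preparations whose factor has no tag. The particles themselves can generate light, which would peak with p30 even without cargo. Neither gradient buffer nor untransfected medium would expose this.

Read corresponding fractions with identical timing, stay within the linear range, and subtract buffer. For each fraction, multiply the untagged readings by the tagged-to-untagged p30 ratio and deduct their average from your tagged reading. Plot both profiles, and attribute the peak to cargo only where the excess surpasses three standard deviations of those adjusted controls.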